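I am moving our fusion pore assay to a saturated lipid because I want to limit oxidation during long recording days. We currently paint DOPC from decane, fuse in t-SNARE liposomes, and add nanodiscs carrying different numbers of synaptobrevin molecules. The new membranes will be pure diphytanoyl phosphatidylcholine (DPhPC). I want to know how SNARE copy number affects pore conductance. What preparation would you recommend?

Ordinary painting will suit this experiment. Straight saturated chains, such as those of DPPS, can pack so tightly that the lipid will not dissolve in decane and has to be deposited from water. Your lipid is diphytanoyl, and its branched chains keep it fluid and readily soluble. Dry down the DPhPC stock, dissolve it in decane at your usual concentration, and paint. Confirm thinning by capacitance, fuse in the t-SNAREs, and obtain a quiet baseline before adding nanodiscs. Record every copy number in DPhPC so that the membranes match.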